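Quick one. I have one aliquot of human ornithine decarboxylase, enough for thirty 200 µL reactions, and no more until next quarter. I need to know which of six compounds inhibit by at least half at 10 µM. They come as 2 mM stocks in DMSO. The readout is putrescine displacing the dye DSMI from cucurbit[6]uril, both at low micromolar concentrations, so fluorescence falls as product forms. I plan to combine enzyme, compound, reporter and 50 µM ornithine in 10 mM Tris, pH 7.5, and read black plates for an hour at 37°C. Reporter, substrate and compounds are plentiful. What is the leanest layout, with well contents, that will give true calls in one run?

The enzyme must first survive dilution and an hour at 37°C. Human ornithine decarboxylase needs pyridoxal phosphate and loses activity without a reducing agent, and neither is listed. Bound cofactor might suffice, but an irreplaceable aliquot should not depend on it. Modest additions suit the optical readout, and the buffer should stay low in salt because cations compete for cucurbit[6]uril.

The plan has so far assumed that the compounds' solvent is a bystander. Yet if buffer cations compete for the host, could DMSO? At 0.5% it is about 70 mM, so slight affinity would suffice to expel micromolar dye from sample and control alike.

How badly it competes can be learned only by measurement, and the evidence so far is thin: most of the window disappears at 0.5%, and little at 0.005%. A solvent series without enzyme would confirm the limit. The reaction must therefore be diluted a hundredfold for reading, with more enzyme per volume and more substrate to compensate. Competitive inhibitors may then look somewhat weaker.

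Use 21 enzyme portions for triplicates of each compound and vehicle, omitting reporter. Each 50 µL Tris reaction contains 10 µM compound or vehicle, 0.5% DMSO, 10 µM pyridoxal phosphate, 1 mM DTT and 100 µM ornithine. Sample 2 µL into 198 µL reporter at 10, 30 and 60 minutes. Since sensitivity could be marginal, test equally diluted, compound-matched putrescine standards before thawing enzyme, increasing substrate if required. A calibrated rate of half vehicle or less counts as inhibition.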